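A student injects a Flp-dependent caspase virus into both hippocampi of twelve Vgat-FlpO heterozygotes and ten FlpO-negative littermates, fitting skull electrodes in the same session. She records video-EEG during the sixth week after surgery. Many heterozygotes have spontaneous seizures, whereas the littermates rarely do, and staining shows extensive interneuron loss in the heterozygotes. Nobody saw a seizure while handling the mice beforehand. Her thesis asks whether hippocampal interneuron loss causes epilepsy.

A quick "yes" would credit cell loss with seizures that these heterozygotes might have had anyway.

**Question 1. What can she conclude now?**

She can report the seizures, stating that ablation cannot be separated from the line's susceptibility. Her groups differ in both genotype and cell loss. Half or more of injected, implanted carriers may seize without ablation, at rates resembling those seen weeks after it. Handling easily misses seizures, and staining shows only that cells died. The insertion may weaken inhibition, but evidence is limited, and surgical injury or a colony mutation could contribute. She must measure her own colony.

**Question 2. How should she repeat the experiment?**

Above all, she should randomize carrier littermates to ablation or control treatment with identical surgery, reporting noncarriers separately. Her caspase vector kills upon expression and allows no clean baseline, so keeping it makes carriers given a control virus essential.

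A better choice is to express the diphtheria toxin receptor and trigger ablation later. The controls are then receptor-expressing carriers given saline and reporter-expressing carriers given toxin. After two weeks of recovery, she should record at least one week of continuous baseline video-EEG. At r seizures daily, the chance of seeing none in T days is exp(−rT). For r = 0.1 and T = 7, that is about one half, and clustering raises it, so rare seizures require longer baselines. Recording should continue through ablation and at least four weeks beyond.

**Question 3. How should she analyze and interpret the new data?**

For each week, the effect is the mean change from baseline in seizure frequency among ablated carriers minus that among control carriers. Frequency matters because many mice may already seize, and separate weeks matter because a strong early effect can fade to a small excess. She should check that control rates stay stable and whether baseline frequency predicts the response. If mice seized at baseline, she can say at most that ablation worsened epilepsy. Even then, prolonged early seizures may contribute to later ones.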